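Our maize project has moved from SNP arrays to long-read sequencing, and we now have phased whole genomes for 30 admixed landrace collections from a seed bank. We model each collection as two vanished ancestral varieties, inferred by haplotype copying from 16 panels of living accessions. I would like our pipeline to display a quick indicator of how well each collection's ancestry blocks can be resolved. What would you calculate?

Most people would start with Fst between the ancestral varieties, but it may barely track accuracy. Even with long reads, the model separates ancestors only through differences in their relationships to donors. Display that contrast beside expected accuracy:

Rst = mean over panels p of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]).

Here F is Fst, and a and b are the reconstructed ancestors. Flag the lowest-ranking collections for donor review, even if their calls look confident. Rst predicts only loosely and has had little validation, so test it on simulated landraces with their real parents excluded from the donors.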